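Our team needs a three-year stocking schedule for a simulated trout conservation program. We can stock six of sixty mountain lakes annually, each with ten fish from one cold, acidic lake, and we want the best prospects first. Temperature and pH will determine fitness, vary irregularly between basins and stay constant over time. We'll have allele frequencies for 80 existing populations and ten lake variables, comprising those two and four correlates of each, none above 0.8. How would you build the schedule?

Build it from geometric genomic offsets, with the coefficients for each lake variable estimated in a separate model. That is the most consequential choice here. In complex simulated landscapes, the customary all-variable fit predicts establishment less well when it contains both the causes of adaptation and their correlates. Where conditions are patchy, it can lose about a third of the explained variation and fall behind Euclidean environmental distance. Your first year's fish could go to inferior lakes. The damage occurs as the coefficients are estimated, although exactly how is still uncertain.

1. Put all SNPs with minor allele frequency greater than 1% into Y, and call their number L. Skip outlier selection, which doesn't consistently help.
2. Standardize the ten variables to make X, saving the means and standard deviations for the candidate lakes.
3. Inspect a genetic PCA to choose K, the number of latent factors.
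4. With LEA in R, obtain `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` for k from 1 to 10.
5. Combine these vectors into B, with L rows and ten columns.
6. For each candidate, subtract the donor lake's standardized values from its own to get d, and compute dᵀBᵀBd/L.
7. Sort the lakes in ascending order. These scores rank prospects, so don't present them as probabilities of success.

Your design fits the conditions where this helps: one donor, small founding groups and drivers with equal numbers of proxies. Expect weaker forecasts if you switch to a donor from middling conditions.

Should the program move to actual lakes, the advantage is no longer assured, and you may have measured only proxies. In that case, also rank with a joint fit of the environmental principal components covering 95% of variance, report both lists, and mark conflicts as unresolved.

For the present simulation, use the separate-fit order. Stock ranks 1–6 in year one, 7–12 in year two and 13–18 in year three.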